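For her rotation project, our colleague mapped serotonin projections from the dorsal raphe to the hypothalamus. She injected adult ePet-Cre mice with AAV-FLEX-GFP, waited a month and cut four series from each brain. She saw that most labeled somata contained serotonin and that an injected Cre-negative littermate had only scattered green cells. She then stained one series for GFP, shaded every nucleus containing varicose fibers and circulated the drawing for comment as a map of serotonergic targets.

Checking the somata and then accepting every GFP fiber is customary, but it leaves the identity of the axons in each target untested. FLEX constructs can express without Cre, as her littermate's green cells indicate. Much of this leak is in glia and local neurons, but some can reach projection neurons, whose axons might cluster in one nucleus. Neither of her checks can identify such a fiber in an experimental brain. Leak from FLEX vectors is poorly quantified, so she needs her own measurement.

She should stain a spare series for GFP together with serotonin and its transporter, then collect high-resolution confocal stacks in every shaded nucleus. A fiber qualifies when either marker accompanies it through consecutive optical sections, which excludes chance crossings. Dividing qualifying length by all GFP length gives the specificity for each nucleus in each mouse.

The revised drawing should shade only confirmed fields. Fibers showing GFP alone belong in a separate, unconfirmed category, since true serotonin axons may stain poorly. Her dense fields will probably stand, while the sparse ones deserve the closest look.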